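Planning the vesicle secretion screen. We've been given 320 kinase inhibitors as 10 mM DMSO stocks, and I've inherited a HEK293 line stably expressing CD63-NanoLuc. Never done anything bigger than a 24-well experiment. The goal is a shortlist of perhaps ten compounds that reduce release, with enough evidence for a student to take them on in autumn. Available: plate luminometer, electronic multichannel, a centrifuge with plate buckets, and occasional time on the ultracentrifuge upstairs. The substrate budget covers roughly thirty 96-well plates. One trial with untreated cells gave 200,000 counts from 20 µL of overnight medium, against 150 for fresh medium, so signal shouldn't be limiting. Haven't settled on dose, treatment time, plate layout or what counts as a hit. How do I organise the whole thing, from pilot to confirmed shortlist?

I'd screen once in duplicate at 1 µM overnight, then retest the best 30.

1. Pilot (four plates). Optimise density, starting around 15,000 cells per well, and test substrate dilution. Compare untreated medium before and after ultracentrifugation, since free NanoLuc can dominate the signal. Aim for a DMSO coefficient of variation below 15%.

2. Screen (sixteen plates). Put 80 compounds on each plate, with twelve scattered DMSO wells and four blanks, rearranging the duplicates. Dose in fresh medium at 0.1% DMSO and humidify well. Spin the collected medium at 500 g for five minutes and read 20 µL in white plates. Run resazurin on the cells, then read diluted lysates, giving eight medium and eight lysate plates.

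3. Pick hits. Divide medium by lysate signal and normalise to each plate's DMSO median. Require a 40% drop in both replicates, with viability above 80%. If hits are scarce, use spare plates at 5 µM.

4. Retest (six plates). Run four doses from 0.1 to 3 µM, reading medium and lysate. Also add compounds to conditioned medium to catch luciferase inhibitors.

5. Confirm. Rebuy the best dozen, pellet vesicles from parental cells at 100,000 g and blot for CD63, CD9 and syntenin. Favour targets hit by unrelated compounds.

That leaves four plates spare.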